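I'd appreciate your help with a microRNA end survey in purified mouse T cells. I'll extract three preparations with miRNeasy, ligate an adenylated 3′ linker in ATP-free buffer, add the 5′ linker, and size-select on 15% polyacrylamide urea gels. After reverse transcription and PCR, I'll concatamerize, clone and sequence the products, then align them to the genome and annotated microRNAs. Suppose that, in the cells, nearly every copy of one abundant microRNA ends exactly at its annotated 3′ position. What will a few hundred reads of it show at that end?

The 3′ end you read is fixed when the first linker is attached, so what matters is whether anything alters or selects ends up to that point. Trimming during extraction is one possibility, but miRNeasy's phenol and guanidinium lysis inactivates nucleases quickly. Most chemical cleavage and RNase A-type cutting also leaves a phosphate or cyclic phosphate that cannot accept the linker, so damaged molecules would mainly drop out without appearing as shortened reads. Using an adenylated linker without ATP suppresses the circularization and RNA-to-RNA joining that could otherwise complicate the ends.

Ligation bias is real, since the ligase responds to terminal sequence and folding, and it can considerably distort comparisons between different microRNAs. Here, though, it would have to make a rare variant rival the dominant form of the same microRNA. If 98% of copies had the annotated end, the rest would need about a fiftyfold advantage to supply half the reads, which is unlikely for nearly identical sequences. A severalfold preference would only enlarge a small minority. Likewise, a gel slice covering the usual microRNA range will retain the main form along with its near neighbours.

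After ligation, the end lies inside the construct, protected by linker sequence. Untemplated additions by reverse transcriptase or Taq occur at the outer ends, and concatamerization joins the flanking sequences, so these steps will not move the junction. Occasional synthesis, sequencing or linker-trimming errors can shift the apparent boundary, but should affect few reads.

You should see the large majority of your few hundred reads ending exactly at the annotated 3′ position, followed directly by the linker. Expect a small scatter of reads a nucleotide or so shorter or longer, perhaps including an untemplated A or U. The method as planned should faithfully show one dominant end.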